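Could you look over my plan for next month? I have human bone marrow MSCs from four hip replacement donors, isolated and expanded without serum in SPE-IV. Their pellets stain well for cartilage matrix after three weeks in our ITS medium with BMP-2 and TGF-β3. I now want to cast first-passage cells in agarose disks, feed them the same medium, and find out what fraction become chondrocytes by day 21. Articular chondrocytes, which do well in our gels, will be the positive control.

Make one change: keep 5% SPE-IV in the induction medium for all 21 days. Marrow MSCs expanded without serum can die in agarose by about day 10 in a medium that suits their pellets. Loss of cell contact and anchorage may be responsible, though that is unproven. Your pellets and chondrocytes manage without the supplement, so both controls could look excellent while the MSC disks fail. A little expansion medium preserves viability and still allows differentiation.

1. Make up high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Don't count on albumin-containing ITS+ as a substitute, since the protective ingredient is unknown.
2. Cast your first-passage cells at 9 million/mL in 2% low-melting agarose, and put the 100 µL disks in 24-well plates. Include spare MSC disks that will get no SPE-IV.
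3. Feed daily for three days, then every two to four days.
4. Near day 10, run live/dead staining on undigested disks from both media. The evidence for the supplement comes from one laboratory at one dose, so this check matters.
5. On day 21, digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
6. Apply a fixable viability dye, stain surface integrin α10, then fix, permeabilize and stain procollagen IIB for flow cytometry.

Report the IIB-positive fraction of live cells for each donor. Integrin α10 alone undercounts conversion, and total type II collagen includes the nonchondrogenic IIA form. About half the released cells may be dead, possibly from the release itself, so judge culture survival only in undigested gels. Finally, don't write off a disk that lacks matrix staining, because its type II collagen may still be inside the cells.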